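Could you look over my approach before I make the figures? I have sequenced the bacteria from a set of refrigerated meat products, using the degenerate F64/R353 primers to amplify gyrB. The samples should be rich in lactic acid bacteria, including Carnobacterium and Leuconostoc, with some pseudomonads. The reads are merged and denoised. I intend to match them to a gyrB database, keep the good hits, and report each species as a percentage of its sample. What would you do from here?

Degenerate primers on a Firmicutes-rich community will also have amplified the paralogue parE, which supplies roughly 60–95% of Carnobacterium and Leuconostoc reads. Keeping only gyrB hits would undercount both severalfold and exaggerate your pseudomonads, which yield no parE.

Build a reference containing both genes, labelled by species, and assign against it. For each species, add its gyrB and parE reads, then divide by the sample's total for both genes. Do not halve anything. Treat the percentages as semiquantitative, and check them against a mock community and some 16S profiles.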